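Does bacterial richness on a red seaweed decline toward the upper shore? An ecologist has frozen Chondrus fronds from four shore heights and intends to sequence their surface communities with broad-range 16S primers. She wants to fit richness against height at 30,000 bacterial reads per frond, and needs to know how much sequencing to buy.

Suppose an extract holds B amplifiable bacterial copies and C chloroplast copies. The primers copy both, so the chloroplast read fraction is roughly f = C/(B + C). From N reads, N(1 − f) are bacterial, giving N = 30,000/(1 − f). Ordering only 30,000 would therefore miss her target.

Lowering f means lowering C/B. Swabbing or grinding raises C by breaking host cells, while plain buffer leaves B small. This suggests chemical detachment, so shake 1.5–5 g of thawed frond in sterile phosphate-buffered saline with 1% detergent–enzyme remover (BFR Peroxyvir) for two hours at 25 °C and 180 rpm.

Algal fragments sediment faster than bacteria. Remove them at 300 × g for 15 minutes, then collect bacteria from the supernatant at 10,000 × g for 10 minutes at 4 °C. Bead-beating kits can raise C again, so start with GeneJET Genomic.

Red algae can retain substantial chloroplast signal. If f is 0.4, she needs 50,000 reads per frond. Few species have been checked, so she should measure f on triplicates first, then prepare every height identically.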